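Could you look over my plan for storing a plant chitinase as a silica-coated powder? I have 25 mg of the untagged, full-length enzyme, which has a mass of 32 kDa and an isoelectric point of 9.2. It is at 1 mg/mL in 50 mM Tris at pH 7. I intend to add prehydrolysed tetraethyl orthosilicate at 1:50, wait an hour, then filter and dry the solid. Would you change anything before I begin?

Keep your Tris buffer. Poor capture in Tris is a concern for acidic or near-neutral proteins, which probably attract anionic silica too weakly. Your whole enzyme has an isoelectric point of 9.2, so it is positive at pH 7 and suits the standard recipe. Run the usual 1 mL check with a protein-free blank, spin at 14,500 × g, and confirm that little protein remains in the supernatant and wash. Then scale up, collect on a 0.7 μm glass-fibre filter, assay the filtrate, wash, and dry for 24–48 hours.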